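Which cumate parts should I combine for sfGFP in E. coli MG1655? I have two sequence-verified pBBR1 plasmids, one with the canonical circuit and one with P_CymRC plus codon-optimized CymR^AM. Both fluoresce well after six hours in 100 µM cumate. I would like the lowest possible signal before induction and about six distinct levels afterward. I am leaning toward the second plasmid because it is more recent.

On pBBR1, the S110G and A171V substitutions in CymR^AM raise the baseline of a cumate response curve and shorten its graded portion, even in E. coli. Take your second plasmid and restore Ser110 and Ala171, retaining P_CymRC and the codon optimization. Expect less leak than from either existing plasmid. Because repressor abundance could alter the ranking, titrate all three from solvent alone to about 200 µM, comparing blank-corrected fluorescence per blank-corrected OD600. Confirm the off state with a blot and a sensitive enzyme reporter, since GFP can conceal leak.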